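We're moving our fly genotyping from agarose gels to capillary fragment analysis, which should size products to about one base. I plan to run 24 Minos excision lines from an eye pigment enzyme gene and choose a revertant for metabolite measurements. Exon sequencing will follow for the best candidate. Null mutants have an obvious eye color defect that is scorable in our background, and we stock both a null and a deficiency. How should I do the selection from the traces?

Use the traces to shortlist lines, then choose by looking at the flies. Finer sizing still measures only the amplified DNA. A Minos line can be missing detectable protein after complete excision, with no coding change, so even exon sequencing will not settle the matter.

1. Run wild type with your samples and note which lines have lost the element and give a peak at or near its size.
2. Examine homozygotes, or excision over deficiency, beside age-matched wild type and null flies. Because eye color is so quick to score, do all 24 before discarding any.
3. Cross any consistently abnormal line to the deficiency and the independent null. Normal eyes in the relevant progeny suggest a mutation elsewhere. Mutant eyes implicate your gene, so save that allele, test cDNA rescue and sequence the region, including introns, checking for rearrangements.
4. Sequence your preferred normal line. If you have a validated antibody, check its protein too, since eye color may not reveal a partial loss.

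Use a line as the revertant only when its phenotype, as well as its DNA, matches wild type.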